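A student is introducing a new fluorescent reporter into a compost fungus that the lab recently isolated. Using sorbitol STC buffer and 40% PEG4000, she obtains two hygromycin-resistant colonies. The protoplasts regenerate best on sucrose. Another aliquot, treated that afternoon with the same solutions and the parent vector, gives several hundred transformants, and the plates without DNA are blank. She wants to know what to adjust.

Write the expected count as C = N × b × d, for protoplast number, success under the buffer conditions and the plasmid's relative performance. An unsuitable buffer sugar, even one ideal for regeneration, can push b near zero, which is why Ilyonectria may need mannitol. That would suppress every plasmid, however, and her parent vector transformed well. Both tubes share N and b, so C(reporter)/C(parent) = d(reporter)/d(parent). The shortfall therefore follows the new DNA. She should keep sorbitol, check the reporter's concentration, purity and marker cassette, and repeat with a fresh preparation.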